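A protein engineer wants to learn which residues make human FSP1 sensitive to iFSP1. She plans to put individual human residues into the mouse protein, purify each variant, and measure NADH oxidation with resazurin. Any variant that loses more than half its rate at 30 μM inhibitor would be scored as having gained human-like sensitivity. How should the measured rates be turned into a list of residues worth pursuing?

Measure full inhibition curves for unmodified mouse and human FSP1 first, because iFSP1 inhibits both in this assay. For a Hill slope of one, the rate relative to DMSO is 1/(1 + dose/IC50). Inserting 30 μM and the approximate IC50 values, 13 μM for mouse and 0.3 μM for human, gives 0.30 and 0.01. Even an inconsequential substitution would therefore score as a gain.

Titrate the variants and both parents at one enzyme concentration, and fit normalized rates against log dose. Pursue residues that reproducibly shift the IC50 below the mouse parent's.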